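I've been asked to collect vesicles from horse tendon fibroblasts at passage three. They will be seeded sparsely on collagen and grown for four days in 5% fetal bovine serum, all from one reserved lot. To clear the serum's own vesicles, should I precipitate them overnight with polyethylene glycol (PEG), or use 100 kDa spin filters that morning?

Variation between serum lots is the usual worry, but one lot covers the whole job. What concerns me more is that I'm cleaning something the cells must then live on. A separation takes out whatever behaves like its target, useful or not, and a count of the target won't reveal what else went.

Here the membrane would stop growth factors along with bovine vesicles. My sparse cultures might never fill out, and I'd write off tendon cells as poor producers. For fibroblasts that's only a suspicion, but mesenchymal stem cells can slow down in 100 kDa filtrate at 5% and even 10%, with normal viability.

I'll take PEG. It clears about as many particles and leaves roughly half the protein, where the filter leaves about an eighth. I'll add 25 mL of sterile 50% w/v PEG 6000 to 100 mL of serum, leave it overnight at 4°C, spin at 1,500 × g for 30 minutes, and sterile-filter the supernatant for use at 5%. The evidence that this preserves growth covers just one stem cell type, so first I'll count my fibroblasts over four days against untreated serum, including a 4% control to match the dilution.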